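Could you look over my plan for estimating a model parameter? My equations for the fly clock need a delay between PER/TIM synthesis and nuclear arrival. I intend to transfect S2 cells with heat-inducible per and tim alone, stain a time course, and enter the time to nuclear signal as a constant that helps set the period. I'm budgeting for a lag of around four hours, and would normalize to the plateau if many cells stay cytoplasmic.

The cells you would normalize away matter most here, because a long lag with incomplete entry warns that the number may belong to your culture. There is an S2 subline in which adding importin α1 moves onset from about four hours to about two and leaves most cells distinctly nuclear by eight. Flies given extra importin α1 keep their usual behavioral period. A lag that shifts so much is a poor basis for a period-setting constant.

Sublines differ, so test yours before fitting anything. Give one set of wells inducible wild-type PER and TIM plus constitutively expressed, full-length importin α1. In a second set, replace the importin plasmid with an equal amount of empty vector. At two, four and eight hours after induction, have a blinded colleague classify at least 100 cells per condition as nuclear, uniform or cytoplasmic. Keep the raw fractions.

If the sets agree, proceed without importin and describe the estimate as a culture measurement. If importin hastens or completes entry, report both lags as dependent on its dose, and constrain your model with timing from pacemaker neurons.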